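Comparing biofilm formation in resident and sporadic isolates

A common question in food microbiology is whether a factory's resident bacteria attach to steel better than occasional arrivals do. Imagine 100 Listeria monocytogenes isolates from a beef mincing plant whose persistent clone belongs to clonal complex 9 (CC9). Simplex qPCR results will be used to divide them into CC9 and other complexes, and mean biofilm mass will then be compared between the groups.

The comparison depends on identifying both groups positively. Members of one CC9 clone can differ in whether they carry lmo1118, the qPCR target, and those lacking it test negative. Treating all negatives as sporadic therefore risks comparing the resident clone partly with itself. Weak signals can mix the groups too, because other complexes can pass the published cutoff of Ct ≤ 25.

Run duplicate 10 μL simplex reactions with 1 μL of DNA at 5–15 ng/μL. Start the local cutoff at Ct < 18, which largely prevents calls for the wrong complex. Test CC9 first, and take negative and intermediate isolates through assays for the plant's other complexes. Check the remainder by prs/plcA species qPCR, then sequence the unassigned L. monocytogenes. Multilocus sequence typing (MLST) supplies their complexes, and whole-genome MLST shows their relationship to the resident clone.

Calculate the biofilm means once these assignments are complete, placing marker-negative CC9 isolates in the CC9 group and only positively identified members of other complexes in the comparison group.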